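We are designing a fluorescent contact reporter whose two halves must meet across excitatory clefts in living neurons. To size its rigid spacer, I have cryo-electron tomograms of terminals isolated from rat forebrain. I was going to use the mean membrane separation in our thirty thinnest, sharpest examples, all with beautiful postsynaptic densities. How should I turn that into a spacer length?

Reselect your examples first. The thinnest probably retain just an open scrap of postsynaptic membrane, and such clefts can be nearly 10 nm wider than in living neurons, however good the density looks. Your spacer could end up too long.

Trace that membrane in all your volumes, and average the fully enclosed compartments separately, since these tend to keep their original spacing. Subtract the reporter's remaining extracellular span from their surface-to-surface gap. Support for this effect is slim, so compare both groups per preparation, and against intact synapses, before ordering constructs.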